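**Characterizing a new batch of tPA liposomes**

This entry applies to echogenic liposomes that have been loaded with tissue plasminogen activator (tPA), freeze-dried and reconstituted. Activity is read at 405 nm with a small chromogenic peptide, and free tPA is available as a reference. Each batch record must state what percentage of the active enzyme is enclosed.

1. Use the protein inhibitor PAI-1 to distinguish the pools. Small substrates can reach enclosed tPA in these liposomes, so comparing intact and lysed samples can count it as external.
2. Prepare equal-volume tubes with buffer (A), PAI-1 (B), 0.5% Triton X-100 (C), and both (D). Treat free tPA identically to confirm nearly complete inhibition.
3. Add Triton first to open the liposomes, then a two- to fourfold molar excess of active PAI-1, allowing five minutes each at room temperature.
4. Dilute in buffer containing 1 mg/mL BSA until initial rates are proportional to concentration, so that ratios are meaningful.
5. Report **100 × B/A** as enclosed and 100 × D/C as background. Activity that survives in B but largely vanishes in D is the measurement, although it resembles failed inhibition.
6. Increase PAI-1 until B plateaus, to exclude a shortage of inhibitor.
7. Compare C with A, because laboratories disagree about how much lysis adds. First correct C for Triton's effect on free tPA. If it remains clearly higher, substrate access may be limiting, so use 100 × [1 − (A − B)/C] with the corrected C.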